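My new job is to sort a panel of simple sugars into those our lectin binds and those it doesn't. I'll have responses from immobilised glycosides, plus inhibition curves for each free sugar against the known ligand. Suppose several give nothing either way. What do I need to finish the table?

I should titrate each apparent negative into the lectin by calorimetry before classifying it. Tethering can prevent binding, and a sugar occupying a separate pocket may barely compete. That is how PHL's binding of galactose escapes both assays, despite roughly equalling its affinity for fucose.

I'll match buffers, subtract sugar-into-buffer heats and run the known ligand alongside. Flat runs get repeated at another temperature, because binding sometimes yields little heat. Sugars giving binding curves go down as ligands, and those flat both times as "no detectable binding", with the concentration range stated.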